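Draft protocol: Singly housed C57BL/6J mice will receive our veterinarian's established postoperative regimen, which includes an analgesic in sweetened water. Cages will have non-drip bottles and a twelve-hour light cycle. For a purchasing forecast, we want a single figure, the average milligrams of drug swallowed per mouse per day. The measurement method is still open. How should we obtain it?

Comments: Voluntary intake is uneven, and a daily total hides its timing. This matters when the total is taken as proof of constant exposure to a quickly cleared drug. Meloxicam, with its 2.3-hour half-life, falls below estimated therapeutic levels by day because mice drink mostly at night.

These mice will favour the night too, but the forecast needs only the amount consumed. A milligram swallowed at midnight counts the same as one swallowed at noon, so ordinary bottle weighing answers the question.

1. Weigh each bottle at 24-hour intervals.
2. Convert the loss to millilitres and multiply by the concentration in mg/mL.
3. Average across mice and treatment days.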